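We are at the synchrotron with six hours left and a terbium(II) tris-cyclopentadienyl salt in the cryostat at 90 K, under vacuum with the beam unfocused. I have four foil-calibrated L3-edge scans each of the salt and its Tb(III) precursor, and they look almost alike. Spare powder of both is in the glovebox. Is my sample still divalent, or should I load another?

Keep it mounted, because intact Tb(II) should resemble the precursor. Its extra electron is in a 5d orbital and moves the main peak down by no more than about 1 eV.

Make a 1:1 mixture from your spare powders and scan it with unchanged settings. Then plot the second derivative of each normalized spectrum, sharing one grid and the gentlest smoothing that gives repeatable precursor features. Look 2–3 eV below the precursor's absorption maximum for a small dip beside the main trough. That dip comes from a Tb(III) shoulder and should be shallower in the mixture.

If both references show it and your equally clean sample trace does not, the salt is predominantly divalent. A residual dip means trivalent contamination, so compare scans one and four to see whether it is growing.

Finally, check that your peak sits slightly below the precursor's, expose the sample to air and rescan. The peak should move up, though the dip may not return. Do not quote a purity from this single mixture.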